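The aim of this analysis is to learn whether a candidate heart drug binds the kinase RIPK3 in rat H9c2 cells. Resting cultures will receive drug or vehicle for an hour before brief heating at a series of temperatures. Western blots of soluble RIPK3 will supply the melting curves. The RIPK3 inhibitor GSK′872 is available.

Scoring overlapping curves as "no binding" could clear a real binder. GSK′872 binds purified RIPK3 yet leaves these curves unmoved in unstimulated mouse dermal fibroblasts and human U937 cells. Whether rat cells share this behavior is unsettled, so we will first compare 20 µM GSK′872 with vehicle in triplicate, discarding cellular negatives unless it shifts RIPK3 reproducibly.

Either way, a negative drug will proceed to dye-monitored melting of purified RIPK3 kinase domain and an enzyme activity assay. We will score it a probable nonbinder only if it does nothing in both while GSK′872 works in both.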